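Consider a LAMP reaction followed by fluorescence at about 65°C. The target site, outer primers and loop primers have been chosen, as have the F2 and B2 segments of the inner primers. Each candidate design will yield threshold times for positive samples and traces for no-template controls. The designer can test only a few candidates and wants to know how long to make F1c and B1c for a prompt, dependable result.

Begin with how the signal arises. FIP binds through F2 and is extended, producing a strand that contains F1. Once that strand is displaced, its F1c tail folds back onto F1. BIP does the equivalent at the other end, and the resulting stem-loops sustain amplification.

Conventional design gives these stems 20-22 nt to reach a melting temperature (Tm) near 65°C. That calculation assumes two strands meeting in dilute solution. Tethered partners have a much higher effective concentration, so a stem should work at a considerably lower calculated Tm. F2 and B2 have no such advantage and must stay fixed, along with the other primers.

Signal in an uncontaminated blank comes from the primers themselves. FIP and BIP are the longest and most concentrated, so their surplus bases may encourage misfolding and false products. Either primer can contribute, which suggests trimming both. Cutting from the 5′ ends shortens the stems while preserving the priming ends.

Eventually a stem becomes too weak, and near 10 nt amplification tends to slow. The useful range is often 12-17 nt, but the argument cannot predict the best length for a given sequence. A screen therefore follows.

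1. Calculate nearest-neighbor Tm for the stems alone, allowing more bases in AT-rich regions.

2. Build four pairs with both stems near 17 nt and 57°C, 15-16 nt and 52°C, 14 nt and 47°C, and 12 nt and 40°C. Check the complete primers rigorously for dimers.

3. Since the response to length is uneven, run every pair for 90 minutes with replicate positives and blanks.

4. Since one false positive matters, grade by the worst blank: minimal signal, weak endpoint signal, amplification after 45 minutes, or earlier amplification.

5. Keep the fastest pair in the cleanest grade, or change site if none is clean.

The mechanism is plausible but unproven, and the ranges have narrow support. Check the chosen pair with about 20 negatives and a dilution series in the actual sample matrix.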